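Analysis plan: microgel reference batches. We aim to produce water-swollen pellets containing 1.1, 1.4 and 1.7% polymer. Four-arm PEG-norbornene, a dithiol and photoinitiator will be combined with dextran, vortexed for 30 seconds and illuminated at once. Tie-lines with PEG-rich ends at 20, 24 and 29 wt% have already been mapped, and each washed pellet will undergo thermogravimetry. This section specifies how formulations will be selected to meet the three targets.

We will use overall PEG concentration, P, as the predictor of pellet polymer content. The mapped endpoints apply at equilibrium, whereas a freshly vortexed mixture appears to gel while partly homogenized. Ranking recipes by endpoint could therefore put them in the wrong order.

Calibration batches will contain 2.3, 3.7 and 5.2 wt% PEG, a wide span because doubling P gives less than double the polymer content. Dextran will be chosen to place each well within the two-phase region, with the dextran-rich phase predominating. Washing, packing and time to illumination will be fixed, since prolonged standing raises polymer content.

The outcome will be mass lost at about 350–425 °C divided by wet mass. We will fit y = a + bP and calculate each recipe as P = (target − a)/b, recalibrating if it falls outside our span.

Because support for this relationship is limited, we will also prepare 3.7% PEG on a second tie-line. Agreement between the pair will support the model. A difference that follows the endpoints will suggest that our process is nearer equilibrium.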